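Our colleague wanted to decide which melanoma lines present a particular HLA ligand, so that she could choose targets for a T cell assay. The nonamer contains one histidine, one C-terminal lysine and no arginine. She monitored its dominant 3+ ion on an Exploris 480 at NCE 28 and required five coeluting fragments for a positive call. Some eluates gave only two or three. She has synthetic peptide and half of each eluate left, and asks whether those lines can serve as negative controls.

The usual approach is to keep the collision energy near 30 and treat missing fragments as missing peptide, but that energy may destroy the very fragments being counted. This ion has three charges and only two residues from the set Arg, Lys and His. Despite its basic C-terminus, it has a spare proton that probably makes the backbone cleave easily. Its optimum could be in the mid-teens, perhaps ten units below that of the 2+ form.

Repeating at 22 to protect the five-fragment criterion could still overshoot. Several specific fragments can already be plentiful at half the default energy.

Since counting gives only a prediction, she should infuse the standard and test each charge state from NCE 4 to 42 in steps of 2, with five scans per setting in random order. After averaging, she should discard precursor-derived ions and fragments under three residues, then select the energy where the fifth-ranked fragment has its highest absolute intensity. She should record a reference spectrum and rerun the eluates there before choosing any negative controls.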